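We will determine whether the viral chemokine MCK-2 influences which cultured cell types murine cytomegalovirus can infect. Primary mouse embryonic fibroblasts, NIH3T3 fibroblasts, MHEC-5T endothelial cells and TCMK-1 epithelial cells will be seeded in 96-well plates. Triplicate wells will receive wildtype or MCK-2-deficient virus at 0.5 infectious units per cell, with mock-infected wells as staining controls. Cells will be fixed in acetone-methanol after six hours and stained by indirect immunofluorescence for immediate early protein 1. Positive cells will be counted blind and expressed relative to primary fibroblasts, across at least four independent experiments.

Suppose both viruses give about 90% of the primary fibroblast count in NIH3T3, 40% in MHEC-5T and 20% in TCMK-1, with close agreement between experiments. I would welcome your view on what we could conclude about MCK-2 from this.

Staining at six hours measures entry and the onset of viral gene expression, before progeny can spread. At 0.5 infectious units per cell, roughly 40% of the reference fibroblasts should be positive, so saturation is not concealing a difference.

Could normalising to fibroblasts hide an effect of MCK-2? Matching infectious doses and using ratios would cancel a defect that was equal in every cell type. However, the question is whether MCK-2 changes the preference among cell types, and a selective defect would survive that normalisation. If MCK-2 were needed for endothelial or epithelial infection, the mutant would fall below the wildtype values of 40% or 20%. It does not, and blind counting with close agreement across experiments makes a substantial missed difference unlikely.

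You can conclude that MCK-2 is dispensable for initiating infection in these four cultures and has no detectable influence on their relative susceptibility. The lower counts in MHEC-5T and TCMK-1 are independent of MCK-2. This conclusion covers the cells tested and leaves others, such as macrophages, open.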